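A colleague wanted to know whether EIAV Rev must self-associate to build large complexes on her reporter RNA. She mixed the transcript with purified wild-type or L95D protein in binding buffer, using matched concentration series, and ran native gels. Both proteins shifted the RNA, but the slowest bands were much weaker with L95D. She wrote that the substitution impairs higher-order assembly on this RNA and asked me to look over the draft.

Her comparison is appropriate. L95D causes trouble when it is used to test export in living cells, because it loses nuclear localization together with multimerization. Export then collapses even for transcripts that tolerate poor assembly, and one needs either L95D with a C-terminal SV40 nuclear localization signal or the milder, correctly localized E109K.

Here, purified protein met RNA in a tube. There was no nucleus to reach, so mislocalization cannot explain the weaker bands, and adding a targeting signal would correct nothing. She can keep the proteins she has.

I asked only for the ordinary gel-shift checks. She should confirm that both preparations are intact and soluble, include an RNA-only lane, and show specificity with unlabeled competitor RNAs. She should then quantify free RNA, the first complex and the slower complexes across replicate titrations. Comparing lanes with similar fractions of RNA bound will help distinguish weaker assembly from weaker binding.

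If those checks hold, her sentence can stand. It describes assembly on the RNA she tested and makes no claim about export.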